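Does inhibiting a protein amount to losing it? Mouse fibroblasts immortalised with large T are often regarded as lacking p53, which halts growth after DNA damage. Under heavy, prolonged damage they can nevertheless induce its targets, probably because enough restrained p53 becomes active. A label saying "inactive" describes an intention, and what remains can be ample.

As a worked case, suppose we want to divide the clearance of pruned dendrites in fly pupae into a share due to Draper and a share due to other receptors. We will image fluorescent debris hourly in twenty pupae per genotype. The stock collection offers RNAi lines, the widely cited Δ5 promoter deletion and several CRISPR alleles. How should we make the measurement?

The calculation is a subtraction, and it needs a baseline with no activity. Any survivor inflates that baseline and is booked to other causes. RNAi and Δ5 leave Draper's coding sequence in place, as large T leaves p53's, so we risk understating Draper's share and inventing work for other receptors.

The error's size in dendrites must be measured. In mushroom body pruning it is large: Δ5 retains protein and usually looks normal, while a coding null is fully penetrant. Choose a coding deletion, or a lesion in an essential exon common to every isoform, because a frameshift elsewhere can spare a shorter form. Verify protein loss in pupae, then image null, Δ5 and wild type together. Assign to other routes only the clearance that persists in the verified null.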